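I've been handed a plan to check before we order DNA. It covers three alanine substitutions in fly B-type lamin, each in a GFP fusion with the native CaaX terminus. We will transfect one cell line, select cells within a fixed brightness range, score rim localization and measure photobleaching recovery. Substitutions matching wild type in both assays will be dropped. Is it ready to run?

Unequal expression would be most people's concern, but the brightness range handles that.

What bothers me is that we will discard candidates for staying in place, when they have two ways of staying there. If one attachment suffices, breaking the other leaves no trace. I remember the Alix fragment that binds a viral protein at two sites: a mutation destroys one contact, yet the pull-down stays positive through the other.

Our contacts are lamin to lamin, through assembly, and lamin to membrane, through the farnesyl group on CaaX. Both assays respond to the second, so they could agree and both be wrong. We would throw away a functional residue. Such masking can happen with this very lamin, though I can't tell whether it will with our substitutions.

So the plan isn't ready, because farnesylation can hide an assembly or import defect from photobleaching as well as from rim scoring. I'll order eight constructs: wild type and three mutants, each with intact CaaX and with its cysteine changed to serine. We'll score about 200 cells apiece at 24 and 48 hours, and bleach rim, nucleoplasm and cytoplasm separately. No substitution gets dropped until it matches the corresponding wild type in both backgrounds.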